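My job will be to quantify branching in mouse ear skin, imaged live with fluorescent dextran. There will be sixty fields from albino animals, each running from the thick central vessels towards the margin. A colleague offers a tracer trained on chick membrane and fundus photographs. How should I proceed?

That tracer learned on different material, and borrowed expectations pull results towards their source. Experience with human serum similarly overstates one transporter's share of cholesterol export into mouse serum, possibly because its preferred acceptor is scarcer there.

My thick, bright vessels might be read as bundles of familiar thin ones, making the ear's centre seem too branched. I can only suspect this for ears. But in skinfold chambers, the tool can draw one thick vessel as a mesh and count forks repeatedly, reaching about tenfold manual counts with believable lengths and overlays.

So I'll examine the widest vessels first. I'll mark their junctions before opening the overlay, add a fine-vessel region for comparison, and look for one centerline per vessel and one marker per fork. If extras are common, I'll count by hand.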